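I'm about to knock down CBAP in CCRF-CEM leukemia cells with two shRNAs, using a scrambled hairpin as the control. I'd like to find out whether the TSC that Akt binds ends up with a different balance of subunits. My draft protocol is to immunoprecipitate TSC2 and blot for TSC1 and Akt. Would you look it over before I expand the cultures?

Switch your bait to an antibody against total Akt. CBAP knockdown raises Akt-bound TSC1 in CCRF-CEM cells. In Jurkat knockouts, the same kind of rise is invisible in subunit pulldowns, so a flat TSC2 result wouldn't settle your question.

Make lysates in 1% Triton X-100 plus 1% deoxycholate, and set up pan-Akt and IgG beads for every hairpin. Measure Akt, TSC2 and TSC1 in the eluates. Use TSC2/Akt to judge binding and TSC1/TSC2 to judge subunit balance. If the first holds and the second climbs, conclude that the Akt-bound pool is richer in TSC1.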